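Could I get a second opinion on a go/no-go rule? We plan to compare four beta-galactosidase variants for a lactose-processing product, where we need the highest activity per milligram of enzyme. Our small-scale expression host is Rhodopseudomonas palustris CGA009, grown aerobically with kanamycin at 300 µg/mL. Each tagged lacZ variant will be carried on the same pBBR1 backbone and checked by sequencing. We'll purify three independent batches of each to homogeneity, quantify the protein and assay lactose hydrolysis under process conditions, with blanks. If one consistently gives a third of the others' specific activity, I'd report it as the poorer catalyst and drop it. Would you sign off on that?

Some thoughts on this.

The decision concerns lactose hydrolysis per milligram of enzyme, so the question is whether anything other than the variant's own properties could produce a consistent threefold deficit in that measurement.

The unusual host is the first candidate. Rhodopseudomonas palustris is fairly tolerant of kanamycin, and even at 300 µg/mL, uneven plasmid retention or copy number could make cultures express very different amounts of enzyme. Codon usage could do the same. That would undermine a comparison of lysates, but here the activity is divided by measured, purified protein. Poor expression would reduce the yield without lowering that ratio. Purification and blanks likewise make host activity and assay background unlikely explanations, while sequencing covers unintended mutations.

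A less visible possibility is that pure protein is only partly active. LacZ needs to assemble into tetramers and depends on magnesium and monovalent cations, and a clean gel demonstrates neither assembly nor metal occupancy. However, the variants share a host and are assayed under the same process conditions. Accidental damage is unlikely to strike the same variant in three independent batches, and a reproducible tendency to misfold or lose metal is itself a disadvantage for this product. Nothing described suggests that the tag or host would selectively penalise one variant.

Finally, rankings can change between a convenient substrate and the real one, or with pH and temperature. Using lactose under process conditions removes that concern, and ordinary protein quantification errors among closely related variants should be far smaller than threefold.

The rule deserves sign-off, with high confidence. Go ahead as planned, and if one variant consistently gives a third of the others' specific activity, report it as the poorer catalyst under those conditions and drop it.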